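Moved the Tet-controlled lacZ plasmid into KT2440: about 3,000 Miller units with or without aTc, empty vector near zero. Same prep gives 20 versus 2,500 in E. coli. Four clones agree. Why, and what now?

Your best bet is that Tet repression has failed in the new host. A TetR/PtetA cassette that is tight in E. coli can be almost fully on in P. putida, even at low copy. Results vary between labs and other Tet designs do work, so check each exact cassette and backbone. The E. coli result and four matching clones argue against a mutation, and the empty vector excludes background.

Check the plasmid map first, because the fix depends on where tetR is:

- If it isn't on the plasmid, your E. coli strain supplied it, as DH5αZ1 does. Add a tetR cassette. The same prep should also be constitutive in plain DH5α.
- If it is there, the cause is uncertain, but its promoter or ribosome binding site may work poorly in Pseudomonas. Drive it from a constitutive promoter validated in KT2440, such as Pem7, with two or three ribosome binding site strengths.

The quickest decisive test is to supply well-expressed tetR on a compatible plasmid. If uninduced activity falls and aTc restores it, repressor was limiting. If it stays high despite confirmed TetR expression, suspect transcription bypassing the operators. Add a strong upstream terminator for readthrough, or replace the leader if it contains a cryptic promoter.

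Retest with 0 and 200 ng/mL aTc, protected from light, adding 10 and 50 ng/mL only once those differ. Avoid tetracycline selection, which can itself induce. If you just need a working switch, use a Tet cassette already validated in P. putida, or RhaRS/PrhaB with about 1 to 5 mM rhamnose, which is tight in KT2440.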